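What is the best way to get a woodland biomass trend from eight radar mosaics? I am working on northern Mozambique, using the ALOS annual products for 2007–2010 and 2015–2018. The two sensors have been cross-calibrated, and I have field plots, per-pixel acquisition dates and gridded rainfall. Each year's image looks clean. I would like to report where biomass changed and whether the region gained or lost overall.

Most people would regress out wetness, average each period and subtract, but that can leave stripes along the satellite paths, often visible only after subtraction. They may correlate poorly with wetness, probably partly because the provider has already altered the paths. A mere 0.5 dB offset mimics about 1.5% annual backscatter change over eight years, enough to swamp a regional trend.

Use the year-to-year comparisons to decide which acquisitions to trust. At one hectare, in linear power, calculate 100 × (late − early)/(early × years elapsed) for your 16 pairs. Inside a window 240 km across track and 90 km along it, group each map's pixels by days between acquisitions.

For every group, find both outer quartiles and the share of wooded pixels above the all-pair median. Flag it if any statistic lies outside the 10th–90th percentiles for all groups there. Slide the window by thirds, dropping areas from a pair when most of their windows flag them.

Now composite each period, weighting years and dates by surviving pairs. Convert to biomass, subtract and divide by the interval. Bias common to an entire period will remain, so check stable sites.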